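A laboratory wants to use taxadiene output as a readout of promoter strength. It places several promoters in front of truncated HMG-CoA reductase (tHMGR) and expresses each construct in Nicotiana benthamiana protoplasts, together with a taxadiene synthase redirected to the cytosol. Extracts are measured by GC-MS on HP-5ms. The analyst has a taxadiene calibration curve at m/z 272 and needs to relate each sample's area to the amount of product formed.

A detector adds the signals of everything that yields a chosen ion within the integration window. For promoter p, the area is A(p) = aT(p) + bX(p), where T is taxadiene, X is any overlapping compound, and a and b are response factors. Calibration returns A/a = T + (b/a)X.

In this species, HMGR, and above all tHMGR, raises just such a compound. It precedes taxadiene by about 0.1 minute and shares m/z 272, 257, 122 and 107. The error can therefore follow promoter strength even if T is constant. A cytosolic synthase might truly benefit, and X is uncertain in protoplasts, so both terms need checking.

Omitting the synthase sets T to zero, so express each tHMGR construct alone. Take full scans and follow 218, 203, 175 and 147, which distinguish X.

Subtracting that control leaves aT + b(X − X′), where X′ is the amount without synthase. This equals aT only if X = X′, which is unproven. Instead, adjust the chromatography until mixed synthase-only and tHMGR-only extracts resolve, then calculate T = A/a from the taxadiene peak. Without separation, T remains undetermined.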